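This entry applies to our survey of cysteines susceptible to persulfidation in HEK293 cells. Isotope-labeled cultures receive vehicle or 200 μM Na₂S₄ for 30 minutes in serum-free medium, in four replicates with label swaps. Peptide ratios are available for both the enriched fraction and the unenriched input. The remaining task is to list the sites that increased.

Polysulfides modify reduced thiols directly, whereas sulfide cannot. Brief NaSH or Na₂S pulses may raise almost nothing and need piloting beside polysulfide, although results vary among labs. Our donor is already a polysulfide, so analyze as usual.

1. Divide ratios by the input's non-cysteine median to correct unequal mixing.
2. Keep cysteine peptides quantified in three replicates to exclude background and sporadic measurements.
3. Confirm the expected upward shift, because cultures can differ.
4. Report increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios, so that hits are both sizable and consistent.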